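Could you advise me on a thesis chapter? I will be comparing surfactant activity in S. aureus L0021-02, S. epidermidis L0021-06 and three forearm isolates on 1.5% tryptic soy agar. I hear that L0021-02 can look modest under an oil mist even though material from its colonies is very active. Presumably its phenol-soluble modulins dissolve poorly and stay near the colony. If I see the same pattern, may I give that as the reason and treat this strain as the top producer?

You may offer poor solubility as a hypothesis, but you cannot state it as the cause or use it to declare a top producer.

The pattern itself is real. On your medium at 37°C, L0021-06 has the larger halo at 24 hours, whereas L0021-02 has the more active extract when colonies are rinsed and harvested at 18 hours. Because those samples are treated differently, preparation could also account for the switch. Neither assay has been established as the better guide to production, and your forearm isolates will need measuring in their own right.

Here is how I would run it.

1. Raise three independent overnight tryptic soy broth cultures per strain. Place 5 µL spots on three parallel sets of your plates and grow them at 37°C.
2. After 18 hours, water-rinse the colonies from one unsprayed set. Suspend each strain in 500 µL of sterile water with 10 seconds of vortexing.
3. After 24 hours, airbrush another set lightly with mineral oil, take photographs immediately and measure the halos.
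4. Also at 24 hours, suspend the last set without rinsing or spraying, and equalize the optical densities. This addresses the open question of whether the switch persists when age and biomass match and the rinse is omitted.
5. Dispense 20 µL of each preparation onto Parafilm M, along with water and 1% SDS controls. Read the diameters at one minute, taking greater spread as greater activity.
6. Order the strains separately for halos and drops, and compare any change of place with the scatter among cultures.

If the switch vanishes in the matched samples, handling becomes the leading suspect. If it remains, solubility is still a candidate that needs direct evidence.

Build the chapter on the two rankings. Say in the results which strain leads in which assay, and put the modulin idea in the discussion as a possible explanation.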